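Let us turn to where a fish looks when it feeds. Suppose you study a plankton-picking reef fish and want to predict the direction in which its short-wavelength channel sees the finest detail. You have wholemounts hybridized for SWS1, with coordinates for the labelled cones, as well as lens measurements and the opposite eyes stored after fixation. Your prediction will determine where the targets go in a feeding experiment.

Most people would find the densest patch of label and project a line from it through the centre of the lens. The weakness is that hybridization seems to remove some photoreceptors, so the densest surviving patch may simply be the least damaged. Your targets could end up in the wrong direction. Predicted resolution suffers too, because it scales with the square root of density.

Ask those labelled retinas only which cells express SWS1. Compare fluorescence with brightfield in intact areas throughout. If the answer is all single cones and no others, take out the stored eyes and mount their retinas unhybridized. Count single cones by shape at about 200 systematic random sites, sampling more finely near the peak. Divide by frame area and smooth with a Gaussian kernel matched to the grid. Now project that peak through the lens, and use its density for resolution.

How much distortion to expect is poorly known. Overlay the two maps, mirroring one, and inspect any disagreement in brightfield before you position a target.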